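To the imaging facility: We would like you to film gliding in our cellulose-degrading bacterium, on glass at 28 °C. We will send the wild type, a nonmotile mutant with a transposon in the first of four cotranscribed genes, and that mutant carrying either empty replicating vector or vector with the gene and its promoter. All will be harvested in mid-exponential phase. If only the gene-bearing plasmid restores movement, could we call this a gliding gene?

Motility often varies with culture age, but your matched harvests take care of that.

Our concern is that the replacement part resembles the damaged original closely enough to exchange with it. Whenever an addition can also mend its surroundings, recovery measures everything that was mended, while the credit goes to the thing added.

Your transposon may silence three later genes. A crossover just beyond it would put the plasmid's promoter and an intact first gene ahead of all three. Cells could then glide because of any of them, and you might name the wrong gene. The empty vector has no matching sequence, so it cannot reveal this.

A replicating plasmid carrying one gene can restore downstream expression, probably by such recombination, even in every clone. Please therefore save part of each culture we film for RT-qPCR of the later genes. In the complemented clones, also test for repair with chromosomal primers outside the cloned region, and for integration by vector-to-chromosome junction PCR. If the locus is unchanged and cells glide with those genes silent, your gene suffices for rescue. If their expression returns, the films implicate only the operon.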